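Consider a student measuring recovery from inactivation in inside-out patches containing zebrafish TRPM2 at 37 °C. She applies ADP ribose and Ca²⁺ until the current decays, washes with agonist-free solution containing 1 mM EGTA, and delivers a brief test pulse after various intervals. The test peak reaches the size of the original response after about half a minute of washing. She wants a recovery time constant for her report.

Residual Ca²⁺ becomes an obstacle when an inactivated channel binds it so tightly that the nanomolar amount left by EGTA prevents recovery. Human TRPM2 appears to behave this way and calls for a CDTA wash. These zebrafish channels, however, regain their whole response in EGTA, so the ordinary wash is adequate. The student should keep it, divide each test peak by the original peak, and fit an exponential rise against wash time, excluding the pulses. She should then report the time constant and plateau, together with the temperature and wash composition.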